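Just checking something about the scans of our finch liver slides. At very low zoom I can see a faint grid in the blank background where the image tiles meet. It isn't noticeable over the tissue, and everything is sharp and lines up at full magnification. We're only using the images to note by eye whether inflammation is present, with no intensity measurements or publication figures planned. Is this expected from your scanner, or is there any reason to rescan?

A faint grid like that is normal in tiled slide scans, and there's no reason to rescan. Illumination varies slightly across each tile, and the repeating pattern shows most against blank glass at low zoom.

Since the tissue is sharp and lines up at full magnification, it won't affect judging inflammation by eye, so go ahead with the images you have.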